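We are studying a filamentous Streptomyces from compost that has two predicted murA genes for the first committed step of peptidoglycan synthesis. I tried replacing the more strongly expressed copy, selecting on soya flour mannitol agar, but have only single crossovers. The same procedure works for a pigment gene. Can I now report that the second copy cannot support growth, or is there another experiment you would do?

Hold off, because routine agar can prevent recovery of a wall mutant that would grow there once established. Restreak your single crossovers on L-phase medium (LPMA, 20% sucrose), and screen there for colonies that keep the marker but lose the backbone. Verify by sensitive PCR that the targeted copy is gone. Only then return them, promptly, to your usual agar and look for hyphae. This approach rests on murG in Kitasatospora viridifaciens, so test both media side by side. Sucrose will not give you walled growth if the second enzyme is nonfunctional.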